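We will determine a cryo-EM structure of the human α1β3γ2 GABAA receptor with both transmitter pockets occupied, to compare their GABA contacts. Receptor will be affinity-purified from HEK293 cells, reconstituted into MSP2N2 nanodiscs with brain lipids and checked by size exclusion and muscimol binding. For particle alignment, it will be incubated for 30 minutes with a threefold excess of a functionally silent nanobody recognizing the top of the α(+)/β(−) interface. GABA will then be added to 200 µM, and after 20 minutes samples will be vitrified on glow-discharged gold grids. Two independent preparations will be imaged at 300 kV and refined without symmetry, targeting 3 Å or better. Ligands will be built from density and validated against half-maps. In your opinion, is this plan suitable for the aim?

Let us draw the pentamer and count its interfaces. With two α subunits, two β and one γ, we have two β(+)/α(−) interfaces, which hold GABA, and one each of α(+)/β(−), α(+)/γ(−) and γ(+)/β(−). The nanobody therefore binds once per receptor, away from both transmitter pockets, so direct competition is unlikely. Its functional silence also argues against substantial distortion of either pocket.

Next we compare ligand supply with demand. At an assumed 0.1 to 1 mg/ml, a receptor of roughly 300 kDa contributes about 0.7 to 7 µM of pockets. Filling them barely dents 200 µM GABA. With an apparent affinity of a few micromolar or tighter after equilibration, occupancy should be roughly 98% or better. Binding takes well under a second, so twenty minutes is ample, and no subsequent wash removes the ligand. That wait will desensitize most receptors, but desensitized receptors hold GABA tightly, and our aim does not require an open pore.

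Alignment matters because misassigned subunits would blur the pockets together. A nanobody adds only about 15 kDa, but it protrudes from a unique position, and the distinctive subunit glycans provide further landmarks. A threefold excess puts it at roughly micromolar concentration, enough to saturate a typical nanomolar site within thirty minutes. Any receptors lacking γ would generally offer two nanobody sites and should be separable during ordinary classification. Refining without symmetry then preserves the identity of each pocket.

Finally, GABA has only seven non-hydrogen atoms, so resolution limits our comparison. At 3 Å we can reasonably place it and identify contacting side chains, although differences of a few tenths of an ångström would remain uncertain. The half-map checks and independent preparations address the risk of fitting noise.

I would go ahead as planned. I am fairly confident that the risks of blocked, empty or confused pockets are low, with the resolution actually achieved remaining the ordinary uncertainty.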